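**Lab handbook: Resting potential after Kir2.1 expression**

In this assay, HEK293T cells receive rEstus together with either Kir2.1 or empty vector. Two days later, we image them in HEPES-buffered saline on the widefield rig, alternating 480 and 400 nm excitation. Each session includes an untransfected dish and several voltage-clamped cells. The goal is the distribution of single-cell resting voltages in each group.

1. **Measure only a rim-width band traced at 480 nm, using those pixels for both channels.** Dark interiors can conceal voltage-insensitive sensor that shines at 400 nm, making whole cells read falsely and unevenly depolarized. Subtracting the untransfected dish leaves this signal intact.
2. **Trim the band against the 400 nm image.** Segments beside bright spots or with poor surface labeling bring the error back.
3. **Omit the first second of light.** Photoswitching is still settling.
4. **Subtract each channel's background, then divide mean F480 by mean F400 to get R.** F400 is weak, so small background errors matter.
5. **Fit clamped cells to R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)].** Keep selection, optics and bath pH identical so that the curve transfers.
6. **Report V = Vhalf − k·ln[ΔR/(Rmax − R) − 1].** Flag ratios near plateaus, where noise becomes large voltage error.
7. **Test the bands.** Narrow them if extra interior lowers R. With 1 µM gramicidin, expect roughly 0 mV, and examine strongly positive cells for included spots.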